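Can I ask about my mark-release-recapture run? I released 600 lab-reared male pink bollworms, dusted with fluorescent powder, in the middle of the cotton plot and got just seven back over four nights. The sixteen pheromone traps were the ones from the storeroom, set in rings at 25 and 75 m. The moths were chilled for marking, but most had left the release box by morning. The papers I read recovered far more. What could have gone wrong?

I'd suspect the storeroom traps first, especially if the lures were stored too, though 1.2% can happen with lab moths.

1. Old lures or dry glue catch poorly. Use fresh lures and liners at canopy height.
2. Colony life, chilling or heavy dust may have weakened the males, and leaving the box doesn't prove they flew. Chill for only a few minutes, dust lightly and release at dusk, aged two to four days.
3. Cool or windy nights, or competing wild females, may have suppressed catches. Check the weather records.
4. Faint marks are easily missed, so recheck catches under UV.

Plenty of wild males in those traps would point to your moths instead. Before releasing again, compare stored and fresh traps for three nights, and flight-test dusted and undusted males.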